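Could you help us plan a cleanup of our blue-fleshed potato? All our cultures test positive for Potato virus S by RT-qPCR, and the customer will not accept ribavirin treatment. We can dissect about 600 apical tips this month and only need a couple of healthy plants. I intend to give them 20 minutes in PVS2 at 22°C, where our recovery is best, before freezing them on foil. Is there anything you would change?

Lengthen the PVS2 step until only about 3–5% of frozen tips regrow. Your best recovery time probably keeps infected cells alive near the meristem. Shorter soaks, moderately longer ones and long soaks without freezing all tend to leave virus S in place.

Run small frozen batches at 120, 135 and 150 minutes, scoring organized shoots, then commit several hundred tips to the time that leaves a few percent. This target is only thinly supported, so verify each plant by RT-qPCR at three months and retest negatives after three months in the greenhouse.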